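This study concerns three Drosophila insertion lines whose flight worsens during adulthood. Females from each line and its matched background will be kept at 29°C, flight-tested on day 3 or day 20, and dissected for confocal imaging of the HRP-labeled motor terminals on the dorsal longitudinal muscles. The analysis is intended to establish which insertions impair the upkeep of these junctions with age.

The primary outcomes will be the percentages of boutons retaining Synapsin and dPak. Length will be secondary because HRP labels membrane with or without intact synapses, and deteriorating arbors in such mutants commonly grow or remain unchanged.

Triple-stained samples will be imaged in the same region of fiber D, through thirty 1 µm slices. A blinded scorer will mark boutons on HRP before opening the other channels, so that marker-negative boutons enter the denominator. Each outcome will equal 100 × positive boutons / total boutons, at thresholds locked from day 3 controls.

With the fly as the unit, we will test a genotype-by-age interaction against each line's own background. Excess marker loss will support defective maintenance whatever length does. It will be compared with flight but will not alone establish functional failure.

Length tests will be two-sided. Density, calculated as 1,000 × boutons / length in µm, will be accompanied by raw counts because elongation dilutes it. The expectation of growth rests on limited evidence, so a pilot will establish direction and effect size.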